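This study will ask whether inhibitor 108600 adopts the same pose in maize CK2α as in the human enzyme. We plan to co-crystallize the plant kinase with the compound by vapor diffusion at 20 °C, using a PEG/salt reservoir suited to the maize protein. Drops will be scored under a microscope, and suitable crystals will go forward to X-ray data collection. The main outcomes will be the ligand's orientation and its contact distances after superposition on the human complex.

The first trays will use 10 mM inhibitor prepared in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0. We will add 0.2 µl to 1 µl of protein plus 1 µl of reservoir, reaching approximately 0.9 mM.

This choice follows from the behavior of human CK2α1 in PEG/ammonium sulfate. There, 108600 supplied in this blend yields diffracting plates, but the same compound dissolved in DMSO yields abundant precipitate and no crystals. Whether the benefit extends to the maize enzyme is an open question, so each tray will include ligand-free drops and a few made with a DMSO stock.

Precipitated drops will not be interpreted as evidence against binding. If the DMSO drops precipitate, we will set up that stock without protein, and protein with plain DMSO, at working volumes, and inspect both immediately and a day later. Solid in the former will implicate the ligand, while extra solid in the latter will implicate the solvent acting on the protein.

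We will keep any stock that delivers bound crystals, and compare poses using the datasets whose omit maps show the inhibitor.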